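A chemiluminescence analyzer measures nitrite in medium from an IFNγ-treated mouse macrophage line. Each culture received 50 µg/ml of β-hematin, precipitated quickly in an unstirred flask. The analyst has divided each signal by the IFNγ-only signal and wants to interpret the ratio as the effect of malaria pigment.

Mass m of crystals with density ρ and size d has area proportional to m/(ρd). Fixing mass therefore leaves surface uncontrolled, and hurried precipitation favors nanocrystals. This probably explains their ratio of about three, against two for parasite-sized crystals, whatever the detector.

Response changes far less than area, so rescaling fails. Instead, acidify slowly with stirring, anneal at 70°C, and confirm 0.8–1.0 µm crystals by electron microscopy, alongside sharp diffraction peaks.

Geometry omits natural pigment's lipids, and limited evidence suggests that pigment can be stronger. Compare it at equal heme before assigning any bias.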